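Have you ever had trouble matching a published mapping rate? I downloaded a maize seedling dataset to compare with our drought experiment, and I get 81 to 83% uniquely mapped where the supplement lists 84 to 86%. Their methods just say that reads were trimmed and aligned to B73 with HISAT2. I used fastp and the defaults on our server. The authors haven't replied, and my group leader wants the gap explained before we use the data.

A gap of about three points is common when methods are this sparse, and 81 to 83% unique is respectable for maize. I'd expect the data to be usable. There are three likely explanations, in this order:

1. The trimming or denominator differs. Stricter filtering raises the percentage by discarding poor reads. Compare your input and uniquely mapped counts with theirs, if listed, and check whether you are counting only concordant unique pairs while they also included discordant pairs or single mates.
2. The reference differs. B73 v3, v4 and v5 give different rates, and including organelles or unplaced scaffolds can turn unique reads into multimappers. Their gene IDs should reveal the version.
3. The HISAT2 setup differs, particularly the version or use of known splice sites.

Take two million read pairs from each of two samples and change one factor at a time. In the summaries, watch whether the gain comes from multimappers, suggesting the reference, or unaligned reads, suggesting trimming or splicing. Aligning a subset or chunks can itself nudge the unique rate up, probably because HISAT2 learns fewer junctions and misses alternative placements. So run the subsets with your current settings as a baseline, and confirm any apparent fix on a whole library.

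Give it an afternoon. If nothing closes the gap, tell your group leader that the small offset is consistent with undocumented processing differences, and show what you tested. For the drought comparison, what matters is that their replicates cluster sensibly, both datasets go through your pipeline, and you estimate treatment effects within each study.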